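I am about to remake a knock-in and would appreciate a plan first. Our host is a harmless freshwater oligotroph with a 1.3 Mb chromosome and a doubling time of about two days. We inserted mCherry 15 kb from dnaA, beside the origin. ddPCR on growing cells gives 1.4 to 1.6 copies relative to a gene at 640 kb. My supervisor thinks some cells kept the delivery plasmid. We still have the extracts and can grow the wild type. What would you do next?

Hold off on remaking it. Your reference is near the terminus, so unfinished replication could produce those readings from a single insert. A small genome and two-day doubling make that seem unlikely only if you assume fast forks.

Rerun your extracts as mCherry/neighbor, using a single-copy gene within 10 kb that is outside the homology arms and plasmid. To test this explanation, measure neighbor/old reference and native site/neighbor in stage-matched wild-type replicates. If the first is similarly elevated and mCherry/neighbor matches the second, one copy is supported. Pursue plasmid retention if mCherry/neighbor stays reproducibly higher.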